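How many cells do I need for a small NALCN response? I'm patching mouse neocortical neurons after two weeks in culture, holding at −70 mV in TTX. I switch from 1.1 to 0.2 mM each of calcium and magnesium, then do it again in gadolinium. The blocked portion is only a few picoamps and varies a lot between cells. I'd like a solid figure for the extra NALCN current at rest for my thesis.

Best answer: Change the protocol first, because extra cells cannot remove a bias. Low divalents can also turn on a voltage-dependent outward current that gadolinium blocks, so your few picoamps may be what survives cancellation. The evidence comes from one preparation, so test your own.

Keep 1 µM TTX in and leak subtraction off. Apply 50 ms steps from −100 to −50 mV, 10 mV apart, and average the final 5 ms. Do this at both divalent levels, with and without 10 µM Gd³⁺. For each cell, compute:

D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)]

If D is linear and heads for zero near 0 mV, your original measurement stands. Reversal far below that signals contamination. In that case, estimate the resting gain as 0.7 × D(−100), provided D(V)/V levels off at the most negative steps. Otherwise, step further negative and call it unresolved.

Report the measured current too. The estimate is no ceiling: it assumes constant conductance, and NALCN in cell lines can lose conductance with hyperpolarization, potentially leaving you nearly threefold low. Other gadolinium targets could inflate it, which knockdown would test.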